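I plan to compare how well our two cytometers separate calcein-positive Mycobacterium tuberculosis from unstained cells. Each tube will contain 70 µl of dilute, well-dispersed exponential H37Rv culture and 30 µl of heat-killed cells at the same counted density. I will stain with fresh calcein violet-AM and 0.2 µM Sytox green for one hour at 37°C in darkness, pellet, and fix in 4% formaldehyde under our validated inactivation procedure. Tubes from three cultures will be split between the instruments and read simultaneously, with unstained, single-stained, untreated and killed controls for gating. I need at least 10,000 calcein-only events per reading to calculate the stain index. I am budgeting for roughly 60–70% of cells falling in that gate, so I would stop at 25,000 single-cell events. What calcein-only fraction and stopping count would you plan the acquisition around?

Your mixture sets a ceiling of about 70%, since the two suspensions have the same counted density. An exponential culture should be mostly intact and enzymatically active, and good dispersal means few live cells will be lost as clumps or paired with dead ones. At 25,000 singlets, a fraction of 60–70% gives you 15,000 to 17,500 useful events. You fall short only below 40%, so more than four in ten cells from the live culture would have to miss the gate.

Could the killed cells interfere beyond simply diluting the live ones? They would compete for calcein violet-AM if they hydrolyzed it, but heat killing should largely destroy their esterase activity, and a dilute suspension is unlikely to exhaust fresh dye. They will bind Sytox, as intended. In the live cells, the warm incubation supports dye efflux as well as cleavage, and the waxy envelope slows entry. That may leave a dim tail, but substrate is available for the whole hour and the charged product crosses membranes poorly, so I expect accumulation to prevail in most cells.

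Fixation is the other place you could lose events, because it can let calcein out or residual Sytox in. However, you start with only 0.2 µM Sytox and remove most of the free dye with the supernatant before adding formaldehyde. A modest shift is more plausible than wholesale conversion to double positives, and your untreated and single-stained controls, processed alongside, will show where the gates belong. Reading split tubes simultaneously also keeps storage time from favoring either cytometer. The less sensitive instrument may lose a few more dim cells, which your margin can absorb.

None of these looks large enough to bring the fraction down to 40%. I would plan around 60–70% calcein-only, expecting the lower end, and I am surer of clearing 10,000 events than of the exact percentage. Keep your stopping count at 25,000 single-cell events and run the comparison as you have designed it.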